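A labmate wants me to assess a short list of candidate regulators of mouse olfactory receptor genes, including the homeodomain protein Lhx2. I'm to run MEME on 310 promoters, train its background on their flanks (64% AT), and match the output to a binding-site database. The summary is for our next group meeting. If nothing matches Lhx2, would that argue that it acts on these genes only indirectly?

That inference treats failure to stand out as failure to exist, and the thing I'm seeking looks much like the reference it must stand out from. Matching a reference closely removes false signals caused by bias, but it also discounts true signals with the same bias. After allowing for every pattern an unguided search might try, little evidence remains.

Lhx2 recognises a short AT-rich site, and my flanks are full of similar words. MEME could therefore omit the motif, leaving the database nothing to match. We'd be pushed towards an indirect mechanism by my choice of background.

I need to separate finding candidates from judging them. I'll search once with the flanking model and once with a genome-wide promoter model, which can recover homeodomain sites in this family. Everything from both runs goes into one pool, along with the known Lhx2 matrix. Then I'll test for enrichment against shuffles that keep dinucleotide counts, for more sites near the start than in an equal window upstream, and for conservation above other promoter bases. After correcting for motif number, I'll give priority to those passing all three.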